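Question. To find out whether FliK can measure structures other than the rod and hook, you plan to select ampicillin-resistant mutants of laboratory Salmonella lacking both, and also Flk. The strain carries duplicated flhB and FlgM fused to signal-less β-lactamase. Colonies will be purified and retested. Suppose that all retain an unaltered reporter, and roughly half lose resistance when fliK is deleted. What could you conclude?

Model answer. Satellite colonies are no concern, because every isolate is purified and retested.

The difficulty is that the design closes the commonest path to an outcome and then records only that outcome. Other mechanisms can supply it, and are easily mistaken for the one being sought. Similarly, worms can still learn an odour with one neuron type silenced, probably because other neurons compensate, so learning doesn't reveal which circuit is working.

Here the duplication hides recessive flhB mutants, and growth shows only that β-lactamase reaches the periplasm. One might wrongly infer a new measurable structure in half the isolates and a ruler-free switch in the rest.

Neither follows. About half the survivors of this selection can be secY (prl) mutants, whose Sec channel accepts the unaltered reporter. The FliK-dependent ones can have partial pore defects in fliQ, fliP or fliR, which probably slow FliK enough to flip the switch without any structure. I would delete fliP in every isolate and sequence secY wherever resistance persists. In the others I would sequence the three pore genes and restore flk, which should abolish late export in pore mutants.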